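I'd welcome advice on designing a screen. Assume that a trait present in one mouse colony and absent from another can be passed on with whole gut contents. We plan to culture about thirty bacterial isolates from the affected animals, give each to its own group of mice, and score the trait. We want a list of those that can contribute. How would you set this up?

Look first for an antibiotic that abolishes the trait and depletes your candidates. If you find one, treat mice from the affected colony, stop the drug, and give back isolates singly. Compare them with untreated and antibiotic-only mice from that colony, checking that the trait stays suppressed in the latter. For mouse malaria susceptibility, this approach with vancomycin reveals active Bacteroides that show nothing in germ-free or untreated other-vendor mice. Your trait may behave differently, so pilot it. Start in the treated colony, and don't drop an isolate just because it fails elsewhere.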